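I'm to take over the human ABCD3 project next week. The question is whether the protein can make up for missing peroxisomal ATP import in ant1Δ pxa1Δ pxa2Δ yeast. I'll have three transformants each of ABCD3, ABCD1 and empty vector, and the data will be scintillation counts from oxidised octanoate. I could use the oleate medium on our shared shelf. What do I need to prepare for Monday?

That bottle won't do. Oleate-grown ABCD3 cells show no significant gain in octanoate oxidation, whereas ethanol-grown ones do. Worse, ABCD1 responds after either, so I'd see a healthy positive control and wrongly write off ABCD3.

My baseline has to match, which means the empty-vector cells go into ethanol as well. I'll read any gain over them as indirect evidence of ATP supply. On Monday I'll make 2% ethanol medium, leaving out oleate and Tween 80, and grow all nine cultures in it overnight at 28°C.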